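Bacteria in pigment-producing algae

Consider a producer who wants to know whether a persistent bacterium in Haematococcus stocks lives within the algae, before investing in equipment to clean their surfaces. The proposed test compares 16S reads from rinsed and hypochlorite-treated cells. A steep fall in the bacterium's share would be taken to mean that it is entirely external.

Such a fall cannot exclude internal residence. Whatever the mechanism, hypochlorite leaves an otherwise abundant chlamydial symbiont of Cladocopium at a few percent of reads or below, even though some of it lives inside the host. Haematococcus may differ, but it needs a direct check.

Perform taxon-specific fluorescence in situ hybridization on rinsed, unbleached cells, with an antisense control, and examine a few dozen positive cells in orthogonal confocal sections. Distinct internal signal shows that the bacterium is at least partly intracellular. The producer should record it as closely associated, with location unresolved, and image it before buying the equipment.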